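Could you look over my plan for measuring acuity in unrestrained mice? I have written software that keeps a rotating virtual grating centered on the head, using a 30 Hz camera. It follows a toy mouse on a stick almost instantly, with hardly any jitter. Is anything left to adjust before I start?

Yes, slow the following down. Quick recentering makes stripes swell as though something were approaching. A real mouse may jump, moving the grating and frightening itself again, which your toy cannot reveal.

Start by averaging the last 20 head positions, using the result only for the grating's center. Then record head and center positions in live animals, increasing the window until shifts no longer set off repeated jerks. Keep that window for every group. Twenty frames is only a lightly tested starting point, so let behavior decide, however clean your tracking looks.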